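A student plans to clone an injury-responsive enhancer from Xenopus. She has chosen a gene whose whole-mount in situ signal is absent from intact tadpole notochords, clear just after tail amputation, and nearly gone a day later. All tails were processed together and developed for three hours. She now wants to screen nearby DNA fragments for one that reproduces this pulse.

**1. What must she establish before screening?**

She must show that the pulse exists. Cutting lets reagents into the notochord, and healing restricts them again, so a continuously expressed gene could give her pattern despite identical handling. There may be no injury response for an enhancer to reproduce.

**2. How should she repeat the staining?**

She should optimize on one- and two-day tails, where entry is difficult. They need 15 minutes of proteinase K, initially at 10 µg/mL and room temperature, washes of 10 minutes each in PBS with 0.2% Tween, and around 24 hours in BM Purple plus levamisole. Support for these timings is thin, so her pilot should check for notochord signal, undamaged regenerating tissue and pale sense controls. Sense controls alone cannot reveal failed entry.

**3. Which findings would change her cloning plan?**

Specific signal in healed tails would argue against a complete shutoff. Signal in tails fixed intact and then cut would demonstrate expression before injury. She should pursue the screen only if hybridization on sections confirms a real change.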